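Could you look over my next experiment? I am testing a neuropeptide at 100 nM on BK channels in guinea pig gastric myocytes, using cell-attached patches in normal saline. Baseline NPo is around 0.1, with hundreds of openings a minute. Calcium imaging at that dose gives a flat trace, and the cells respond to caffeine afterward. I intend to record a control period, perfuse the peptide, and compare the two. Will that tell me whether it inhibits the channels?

Yes, go ahead as planned. I would change the design if the peptide mobilized calcium, because the resulting BK stimulation can cover up inhibition, especially in nearly silent patches. That is when you would elevate calcium beforehand with ionomycin. Your imaging shows no rise in responsive cells, and you have plenty of openings, so you can work at resting calcium.

Start with roughly four minutes of control recording, and go longer if its two halves disagree. Perfuse the peptide at the same pipette potential, let activity stabilize, and take another four minutes. Try for a washout as well.

To get NPo, multiply the time at each current level by the number of channels open at that level, add the products, and divide by total time. Your fractional inhibition is 1 − NPo(peptide)/NPo(control).

Interleave vehicle-only cells to estimate rundown, and keep an eye on single-channel amplitude, since a change would suggest that membrane potential has moved. A reproducible decrease beyond the vehicle effect, at steady amplitude, is good evidence of inhibition.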